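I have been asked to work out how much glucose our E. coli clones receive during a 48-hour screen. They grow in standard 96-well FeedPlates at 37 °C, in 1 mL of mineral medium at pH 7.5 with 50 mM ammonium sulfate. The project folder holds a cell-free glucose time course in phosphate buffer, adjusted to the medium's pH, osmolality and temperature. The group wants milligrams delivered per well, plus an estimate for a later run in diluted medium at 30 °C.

Measurable glucose delivery from this standard silicone matrix roughly halves when ammonium is present. The effect levels off above about 20 mM, and our medium contains 100 mM. Matching the buffer seems sensible for osmotically driven release, but that curve would overstate our feed about twofold. Ammonia may react with concentrated glucose inside the matrix, although the products' identity and usability by cells are unestablished. A reformulated high-release silicone barely responds to ammonium, pH or osmolality, so I need numbers for our particular plate and medium.

1. I will incubate our complete medium, ammonium included, without cells. At each time point across 48 hours, I will assay three separate wells, correcting for evaporation by weighing.

2. I will fit glucose mass against time as m = v × t + m0, keeping the intercept for the initial burst and excluding saturation above about 13 mg. Roughly 0.1 mg/h and 1 mg would be plausible for v and m0.

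3. For the later run, I will vary temperature and osmolality one at a time. Cooling should slow release, while dilution should speed it up. I must also check that ammonium stays above 20 mM.

4. I will combine the effects as m = v_ref × Π(v_i / v_ref) × t + m0. Here v_ref is the reference rate, v_i is the rate with only factor i changed, and Π means multiplying the ratios.

5. I will test combinations withheld from fitting, looking for errors within the 10% well-to-well tolerance. Any acidic, ammonium-free medium needs direct measurement because those factors may interact.

6. In the cultures, I will confirm glucose limitation by near-zero residual glucose and a low oxygen transfer plateau after the batch phase.

Another plate or medium means refitting, and I cannot carry this model directly into complex media.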